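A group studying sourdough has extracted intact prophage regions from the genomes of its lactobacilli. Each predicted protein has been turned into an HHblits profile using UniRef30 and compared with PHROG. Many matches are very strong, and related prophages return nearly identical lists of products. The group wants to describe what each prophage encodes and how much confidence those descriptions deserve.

Copying these names would repeat any family's naming error in every prophage, making one mistake look like agreement.

A transferred name requires two things: the protein belongs to the family, and the family is correctly named. Thus P(both) = P(membership) × P(correct name, given membership). Requiring probability of at least 80% and E-value of at most 1e-4 addresses only the first factor.

The second needs evidence independent of the name. Some roles normally occur once, so flag duplicates. Folds constrain function, so search all profiles against pdb70, considering hits above 80% probability and below 1e-3 that cover more than a small domain. Cooperating genes often cluster, so read the neighbors.

When structure and neighbors support the same alternative, override the label, recording it, its release and your evidence. This reasoning turns phrog_800's September 2021 "terminase small subunit" into a putative deoxynucleoside kinase. Keep supported names, and mark conflicting or uninformative cases uncertain. Position alone is insufficient because phages are mosaic.

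Finally, confirm that relatives share the arrangement and that essential roles remain filled. Revised functions remain predictions.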